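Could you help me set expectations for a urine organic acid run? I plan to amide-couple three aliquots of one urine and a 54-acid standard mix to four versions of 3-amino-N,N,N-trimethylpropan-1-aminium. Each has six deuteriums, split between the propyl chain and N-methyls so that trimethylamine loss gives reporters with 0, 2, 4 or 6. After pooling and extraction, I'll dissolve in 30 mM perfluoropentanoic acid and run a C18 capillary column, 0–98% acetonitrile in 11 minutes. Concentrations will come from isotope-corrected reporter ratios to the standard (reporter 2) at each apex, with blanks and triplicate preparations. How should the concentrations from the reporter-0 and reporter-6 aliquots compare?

The aliquots contain the same urine and undergo the same coupling chemistry, and once pooled they share extraction losses. The main way they could diverge is through deuterium's effect on retention. If the reporter-0 and reporter-6 derivatives separated on C18, a spectrum at the apex would sample different parts of their peaks and skew the ratio.

That shift depends mostly on the number of deuteriums and on how strongly the labelled region contacts the stationary phase. All your tags carry six, so only the positional difference remains. Both positions lie close to a permanently charged nitrogen, in a polar part of the molecule, even with perfluoropentanoate pairing. On your steep gradient, any residual offset should be a very small fraction of the peak width, and the signal changes least near the apex. The derivatives will therefore effectively coelute and experience the same ion suppression.

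After isotope correction, expect the reporter-0 and reporter-6 concentrations to agree, with a ratio close to 1 within the scatter of your triplicates and more noise for acids near the blank.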